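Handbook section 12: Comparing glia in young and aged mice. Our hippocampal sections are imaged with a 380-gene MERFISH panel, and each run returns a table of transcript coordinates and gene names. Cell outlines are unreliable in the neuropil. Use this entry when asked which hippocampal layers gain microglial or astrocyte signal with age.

Each cell contributes a sparse scatter of detected molecules, and its type shows in genes that vary together. Cell-sized squares catch only fragments, so a supposed microglial score may track one gene. Secure multigene signatures before comparing ages.

1. Bin at 10, 20, 30, 40, 60 and 90 µm, because the usable minimum varies. Drop bins with under five transcripts.
2. Apply sctransform to all genes and run independent component analysis (FastICA, 100 components), which separates overlapping cell types.
3. Orient each component's most extreme weight positive, since signs are arbitrary. Keep those with kurtosis above 3.
4. Count each component's contributors, meaning genes with loadings at least three standard deviations from its mean. This exposes single-gene components.
5. Plot the fractions with one contributor and at most three against width. Stay safely above their sharp rise while still resolving layers, typically near 40 µm. This choice matters most.
6. Confirm that glial components contain several coherent markers, then compare their weights by layer across animals. These weights measure signal, so counting cells still requires segmentation.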